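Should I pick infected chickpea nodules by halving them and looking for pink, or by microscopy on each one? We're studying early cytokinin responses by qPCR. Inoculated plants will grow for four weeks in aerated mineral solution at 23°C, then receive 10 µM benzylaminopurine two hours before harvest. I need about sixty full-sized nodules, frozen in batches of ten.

**Best answer:** Choosing by one trait after a treatment is risky if the treatment creates other objects with that trait, since they all end up in the same tube. Your hormone and dose can do that in chickpea. They induce pseudonodules that become pink without rhizobia, which is why plants grown with the hormone need infection scored from cells in stained sections.

But this requires time for a new structure to grow and colour, around three to four weeks. Your exposure lasts two hours. Every full-sized pink nodule at harvest will have developed on an untreated, inoculated root, where colour is the accepted guide.

Microscopy would only add handling while the transcripts change. Halve the nodules, keep the pink ones and put them straight into liquid nitrogen.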